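Dye-based quantification serves to balance DNA samples before they are pooled for sequencing. It underestimates phage T4 DNA, whose sugar-coated bases probably interfere with the dye, so T4 is added in excess. More generally, a method calibrated on a plain molecule need not count a decorated one.

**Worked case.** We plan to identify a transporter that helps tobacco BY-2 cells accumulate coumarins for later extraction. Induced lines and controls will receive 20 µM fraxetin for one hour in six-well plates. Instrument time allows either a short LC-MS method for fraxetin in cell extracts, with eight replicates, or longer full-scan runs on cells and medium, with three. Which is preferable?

The short method recognises only the plain molecule, so anything the cells decorate goes untallied. Fraxetin glycosides are the counterpart of T4 DNA, and BY-2 cells make them rapidly. Their share, however, varies with the transporter, so no fixed factor can correct for them. An exporter can even elevate free fraxetin while depleting the larger glycoside reserve, and a poor accumulator would then be selected.

Choose the full scans, and judge direction from parent plus conjugates in both fractions. Calibrate glycosides against fraxin, total the moles in cells (C) and medium (M), and verify recovery against the amount added. Select lines in which C/(C + M) exceeds the control value and the medium is correspondingly depleted.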